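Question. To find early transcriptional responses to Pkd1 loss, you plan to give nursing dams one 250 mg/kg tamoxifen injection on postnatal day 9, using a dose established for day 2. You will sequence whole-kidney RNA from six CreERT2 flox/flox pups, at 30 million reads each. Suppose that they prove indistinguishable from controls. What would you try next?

Model answer. The dose was borrowed from a younger animal. When a perturbation moves to a new stage, its strength may change, and an absent response may mean that little was perturbed. For kidney Pkd1, measured deletion sinks from about 30% on day 2 to roughly 1% by day 9, far faster than growth predicts. Nobody knows why, and the late figure is imprecise. Normal cells would swamp the RNA, hiding even a strong response.

Before sequencing more, I would measure Pkd1 deletion for each candidate induction day, including day 2 and uninduced controls. Copy ratios inside and outside the floxed region can undercount if excised circles persist, so every age needs a calibrated recombined-junction assay too. I would size it for 1% or less, merging droplet PCR wells to reach 100 positives. If late deletion is that scarce, I would repeat the bulk experiment with induction on day 1 or 2.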